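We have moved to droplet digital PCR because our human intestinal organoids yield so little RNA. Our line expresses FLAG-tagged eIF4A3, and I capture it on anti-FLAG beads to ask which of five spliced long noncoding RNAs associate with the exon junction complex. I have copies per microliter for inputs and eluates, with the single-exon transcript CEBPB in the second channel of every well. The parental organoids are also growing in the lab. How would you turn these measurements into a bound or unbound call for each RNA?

Most people would start by dividing each target's recovery by that of CEBPB and calling anything near 1 unbound. However, eIF4A3 crosslinks above control levels to single-exon RNAs as a group. Should CEBPB be fourfold over background, an equally enriched target would score 1. Counting molecules precisely cannot repair that denominator.

Your parental organoids provide the background you need.

1. Prepare matched amounts of tagged and parental lysate. Reserve an input from each, then use identical amounts of anti-FLAG beads and identical washes.
2. Count every target in both inputs and both eluates. Include CEBPB and one or two more intronless RNAs as a comparison class that may be weakly bound. Run reactions without reverse transcriptase alongside them.
3. Correct concentrations for dilution, keeping elution and reverse transcription volumes equal. Percent input is then 100 × f × (eluate concentration / input concentration), where f is input volume divided by lysate volume per capture.
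4. For each assay separately, divide tagged percent input by parental percent input. This is your enrichment. Present both recoveries, and evaluate log enrichment over independent preparations.
5. When a parental well has too few positive droplets to quantify, use the assay's quantification limit and report a minimum enrichment. Compare the five RNAs by percent input, because a few droplets can swing a ratio widely.
6. Deplete eIF4A3, verify that the fusion is reduced, and capture again. Take fresh inputs, as depletion can alter RNA abundance and localization.

Call an RNA bound when it reproducibly exceeds the parental control and its recovery declines on depletion.

Put CEBPB through the same test. Some intronless RNAs appear negative in qualitative assays, laboratories get differing results, and the bias in your protocol is unknown. If CEBPB remains near parental recovery with or without depletion, it is a usable negative.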